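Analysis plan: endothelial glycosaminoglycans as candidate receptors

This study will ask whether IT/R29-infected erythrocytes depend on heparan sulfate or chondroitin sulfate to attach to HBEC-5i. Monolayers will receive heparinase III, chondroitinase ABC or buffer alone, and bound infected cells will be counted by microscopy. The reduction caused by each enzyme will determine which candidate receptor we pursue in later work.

We will use overnight coculture from ring stage with a gravity wash, subject to a pilot. IT/R29 is a rosetting line whose binding after the conventional hour with trophozoites is close to background. Removing a true receptor could then appear to do nothing. The overnight protocol yields on the order of eight times as many bound cells, but results are not uniform between laboratories, so we will verify the gain here.

1. Unpurified rings will be adjusted to 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 with 10% fetal bovine serum. Monolayers above 70% confluence in eight-well slides will receive 500 µl per well and remain stationary overnight at 37°C in 5% CO₂.
2. With chambers removed, slides will lie inverted on tube lids for 30 minutes in a 90-mm dish containing 10 ml of warm, bicarbonate-free RPMI at pH 7.2. Jar washing appears to dislodge bound cells, though that is only an informal observation.
3. Ten fields per well will be counted blind, since binding is concentrated on scattered endothelial cells.
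4. The pilot will compare this procedure with a static one-hour trophozoite incubation in the same medium, washed the same way. FCR3-CSA and a nonbinding line will accompany both.
5. A clear ring advantage will confirm the overnight format, while similar binding above background will favor the shorter one. If only FCR3-CSA binds, we will check for washing losses, because its retention does not show that weaker attachments survive.
6. Enzyme-treated and buffer-treated monolayers will then be tested in three independent runs. Cells can replace surface glycosaminoglycans, so parallel wells will be stained to confirm that depletion lasts through the incubation.

Fractional reduction will be calculated as (buffer count − enzyme count)/(buffer count − background count). We will interpret only runs in which buffer-treated wells clearly exceed background, and will pursue a candidate if its removal consistently lowers binding on intact monolayers.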